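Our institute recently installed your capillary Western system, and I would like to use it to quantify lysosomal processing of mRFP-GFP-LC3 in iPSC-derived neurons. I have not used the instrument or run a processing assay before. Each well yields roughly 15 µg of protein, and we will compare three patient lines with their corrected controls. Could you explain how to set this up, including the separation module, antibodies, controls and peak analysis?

Use the 12 to 230 kDa separation module and measure free mRFP (about 27 kDa) relative to intact reporter (about 70 kDa). mRFP survives in lysosomes, so its release reports processing.

- Lyse each well in about 20 µL of RIPA with protease inhibitors. You load only about 3 µL per capillary, so 15 µg is ample.
- Choose an anti-RFP that recognises mRFP1, with the matching secondary detection module. Anti-GFP in separate capillaries helps identify the intact reporter and any fragments containing GFP.
- Make the first run a titration of 0.1, 0.25 and 0.5 µg/µL lysate against antibody at 1:10, 1:50 and 1:250, using default run settings. Choose near-saturating antibody and a load where both peaks respond linearly.
- Compare standard denaturation at 95°C for five minutes with 70°C for ten, since boiling can fragment mRFP.
- Include untransduced neurons, vehicle, Torin 1 (250 nM) and Torin 1 plus bafilomycin A1 (100 nM), starting with six hours. Neurons may respond modestly, and existing free mRFP will persist despite bafilomycin.

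In the software, check the fluorescent standards, then fit peaks with identical baseline settings. Apparent sizes can differ from gels. Report free mRFP area divided by the total area of all reporter peaks. If both antibodies detect a peak near 54 kDa, it may be mRFP-GFP released in one piece, so add it to the numerator if Torin 1 raises it and bafilomycin prevents that rise.

Run each patient line beside its corrected control across at least three differentiations, matching time since reporter introduction because free mRFP accumulates.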